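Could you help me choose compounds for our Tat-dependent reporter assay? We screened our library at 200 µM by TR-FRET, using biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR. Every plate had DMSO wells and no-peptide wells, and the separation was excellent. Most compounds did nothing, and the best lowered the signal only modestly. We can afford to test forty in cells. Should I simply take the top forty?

Your signal arises whenever europium and Cy5 are held close together, whether or not Tat occupies the TAR bulge. Streptavidin detection and long TAR can both contribute bright, nonspecific signal, so your ranking may bury real inhibitors and favor quenchers.

1. Check the assay first, using the 665/615 nm emission ratio. Substituting bulge-deleted RNA or arginine-substituted peptide should bring it toward background. Unlabeled wild-type partners should compete, and unlabeled mutants should not.
2. If it fails, rebuild with N-terminal FLAG-Tat peptide and a short 5′-Cy5 hairpin near 50 nM each, plus 2.5 nM europium anti-FLAG. Repeat the checks. Expect less light, with roughly two thirds displaced by tenfold competitor.
3. Rescreen the whole library once Z′ between DMSO and competitor wells exceeds 0.5. Retesting only the top forty cannot recover missed inhibitors.
4. Confirm hits by gel shift, then choose your forty. Run Tat-independent transcription and viability controls beside the reporter.

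Expect very few to work in cells. Any that are far more potent there than biochemically may have another target.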